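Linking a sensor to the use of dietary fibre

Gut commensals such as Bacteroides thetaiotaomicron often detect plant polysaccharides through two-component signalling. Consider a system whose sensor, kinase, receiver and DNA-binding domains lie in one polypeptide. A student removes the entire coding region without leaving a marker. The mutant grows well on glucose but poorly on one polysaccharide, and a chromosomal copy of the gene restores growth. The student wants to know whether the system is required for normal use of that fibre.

Before interpreting a signalling mutant, ask which parts of the pathway remain in the cell. Where kinase and regulator are separate proteins, removing one strands the other. The kinase may then act on other regulators, or the regulator may collect phosphate that its kinase would normally remove. Both mutants can therefore show a complementable defect even though the pair is dispensable, and only deleting both settles the matter.

Here all the domains belong to one protein, and its whole coding region is gone. Nothing has been stranded, so the standard comparison of parent, mutant and complemented strain is sufficient.

Give the parent and mutant the empty integration vector, and check that the restored gene is expressed near its natural level. Grow independent cultures of all three strains side by side on glucose and on the polysaccharide. Estimate differences in growth rate and final density, with confidence intervals. A defect on the fibre that the restored gene corrects shows that the system is required for normal growth on it in this medium.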